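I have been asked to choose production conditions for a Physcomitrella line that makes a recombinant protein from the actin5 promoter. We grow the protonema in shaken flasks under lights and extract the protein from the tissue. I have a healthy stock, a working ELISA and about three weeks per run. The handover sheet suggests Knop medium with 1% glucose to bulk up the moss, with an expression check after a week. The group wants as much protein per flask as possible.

The glucose is the decision that matters most, and I am leaving it out. In lit moss using this promoter, 1% glucose or sucrose can remove most of the product over two to three weeks, and I should not expect glucose to repay that in growth. The one-week check would not protect me, since a sugar-fed culture can still look normal then.

Sugar does induce fast-growing caulonema, as auxin does, but auxin can raise product per gram severalfold while sugar lowers it. I therefore have to assay the protein, whatever the filaments look like.

1. I will inoculate about 100 mg dry weight per litre into sugar-free Knop medium with microelements and 1 g/L MES at pH 5.5, and grow it in the light.
2. I will compare untreated flasks with flasks given 10 µM of the auxin 1-naphthaleneacetic acid. Higher doses are unlikely to help.
3. I will try adding it on days 3, 5 and 7. Early addition can be better, depending on how the culture is run.
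4. I will follow biomass, nitrate and tissue product in at least three flasks per condition, right through to the intended harvest.
5. I will rank conditions by product per gram of fresh weight multiplied by harvested fresh weight, because auxin can cost biomass.
6. I will harvest at the measured peak. Untreated flasks may keep improving into the third week, whereas a reactor may peak around days 7–9. Browning medium and exhausted nitrate are warnings, and I cannot count on a nitrate feed to stop a decline.

The sugar effect is unexplained, and the evidence covers only one line and protein, with sugar at 1%. If the group wants less sugar, another promoter or a secreted product, I will test that against sugar-free controls for the full run and recheck the auxin benefit too.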